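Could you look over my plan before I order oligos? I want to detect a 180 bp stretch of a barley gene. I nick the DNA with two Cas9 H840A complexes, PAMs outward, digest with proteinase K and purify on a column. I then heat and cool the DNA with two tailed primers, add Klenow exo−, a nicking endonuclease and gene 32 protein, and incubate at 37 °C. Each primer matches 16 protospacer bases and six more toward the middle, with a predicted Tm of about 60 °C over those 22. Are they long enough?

Most people would first check the Tm of the whole target-matching segment, and for your protocol that is the right check.

It becomes misleading when Cas9 stays on the DNA during amplification. Klenow then appears to stop at the opposite complex, leaving a first-round strand without the far protospacer. The second primer can grip that strand only with its 3′ overhang, the bases extending inward past the protospacer, and gene 32 protein weakens the grip. In that format the overhang needs a Tm above 50 °C by itself, which six bases could never supply.

Your proteinase K digestion and column remove Cas9 before the polymerase goes in. Each first copy can therefore run through to the far nick, and the other primer finds all 22 of its matching bases. Your heating and cooling step gives the primers their initial access.

Keep the present lengths. Screen the pair for hairpins and dimers, confirm that both tails carry the nicking site, and order them. Include a no-template tube, and verify the product with a probe against its middle.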